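Mosquito dissections are meant to estimate how many insects become infectious with malaria. Gut cysts are easy to count, but in the heat many infections never reach the salivary glands, so the count promises too much.

Likewise, a small engineered protein can resist melting yet barely bind its target, possibly because its helices are misaligned. Only a binding assay identifies the useful variants. In both cases, meeting one requirement leaves a harder one untested.

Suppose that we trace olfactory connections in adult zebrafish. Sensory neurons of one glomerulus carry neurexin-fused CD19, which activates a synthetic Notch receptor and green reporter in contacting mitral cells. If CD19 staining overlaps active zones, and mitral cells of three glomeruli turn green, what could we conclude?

Location is vouching for performance, which flatters any tool with further requirements to meet.

| Case | Visible sign | Untested requirement |
|---|---|---|
| Mosquito | Cysts | Reaching glands |
| Protein | Stability | Binding |
| Tracer | Enrichment | Signalling only at synapses |

We could not conclude that this input feeds three glomeruli. In flies, well-enriched neurexin fusions can label non-partners, probably through nonsynaptic contacts. Results differ between laboratories, so in fish this is a suspicion to check.

Try synaptobrevin and syndecan fusions, which can trace selectively in flies. For each ligand, count labelled mitral cells whose dendrites lie wholly outside the donor glomerulus. Keep only ligands that label expected partners while leaving this count at the level of ligand-free controls.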